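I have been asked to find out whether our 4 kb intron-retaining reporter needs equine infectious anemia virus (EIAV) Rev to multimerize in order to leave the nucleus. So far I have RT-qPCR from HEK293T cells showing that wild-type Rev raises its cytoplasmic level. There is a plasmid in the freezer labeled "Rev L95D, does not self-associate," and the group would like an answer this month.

That plasmid won't settle it. L95D also loses nuclear localization, so I would see failure even with an RNA that tolerates poor multimerization. I need to add an SV40 nuclear localization signal at its C-terminus, before the stop codon. Rescue is only partial, so I'll look for a deficit clearly larger than on a short Rev-dependent control. My alternative is E109K, which localizes normally but is milder and could miss dependence. Since longer transcripts tend to need multimerization more, my conclusion will cover only this 4 kb RNA.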